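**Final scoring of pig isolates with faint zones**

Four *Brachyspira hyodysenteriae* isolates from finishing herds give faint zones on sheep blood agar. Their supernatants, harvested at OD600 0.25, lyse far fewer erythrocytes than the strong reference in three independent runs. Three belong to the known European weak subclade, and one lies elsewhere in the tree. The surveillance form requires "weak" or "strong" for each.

Retest at higher density first. Some strains look weak on agar and at 0.25 but become fully haemolytic later, which early replicates cannot reveal. Harvest candidates, the strong reference and a weak control at OD600 0.25 and 0.55, and compare lysis within each density. Start with the outlying isolate and one subclade member. Enter "weak" only if lysis stays clearly below the reference at both densities. If it catches up, enter "strong" and flag it as density dependent. Because 0.55 is only a working value, sample later if activity is still rising.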